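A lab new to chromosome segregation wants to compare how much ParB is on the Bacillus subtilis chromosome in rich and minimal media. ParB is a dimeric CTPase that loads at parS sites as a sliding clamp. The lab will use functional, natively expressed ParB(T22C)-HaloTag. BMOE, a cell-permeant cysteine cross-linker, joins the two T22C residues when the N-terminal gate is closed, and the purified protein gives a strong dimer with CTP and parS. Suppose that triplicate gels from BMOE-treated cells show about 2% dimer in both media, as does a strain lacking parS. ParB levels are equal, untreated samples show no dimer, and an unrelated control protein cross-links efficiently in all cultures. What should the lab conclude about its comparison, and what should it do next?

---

The tempting reading is that equally little ParB occupies the chromosome in both media. However, the strain without parS also gives 2%, so the assay has detected no parS-dependent signal. Two values at background cannot establish equal loading.

Poor BMOE entry or quenching by rich medium is unlikely, because the control protein cross-links in every culture. Unequal expression is excluded by the measured levels. An intrinsically unsuitable cysteine position fits badly with the strong dimer from purified protein, and a general loading failure fits badly with a functional fusion.

What remains unmeasured is whether chromosome-bound ParB in living cells spends much of its time with a closed, cross-linkable gate. BMOE reports the proximity of two cysteines, which need not track DNA occupancy. Purified protein supplied with CTP and parS can close repeatedly and accumulate as dimer. In cells, closure might be a brief loading step, after which hydrolysis loosens the gate while DNA contacts and neighbouring ParB molecules retain the protein. Alternatively, a partner might shield the cysteines in loaded clamps. Either would leave plenty of ParB on the chromosome with little cross-linking.

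The competing account is that only a tiny fraction is loaded. From general knowledge of this organism, however, functional ParB forms bright foci near the origin and spreads over many kilobases around parS, which suggests a substantial bound pool. A failure of the readout to represent that pool is therefore more probable, although these gels cannot identify the mechanism. More replicates would probably just measure the background more precisely.

The lab should record the comparison as unresolved, and should claim neither equal occupancy nor that 98% of ParB is free. The next experiment should be formaldehyde ChIP-qPCR on the same strains in both media, sampling parS sites, their flanks and a distant locus, with the parS-free strain defining background. Recovery should be expressed relative to input DNA at each locus, since faster growth increases origin copy number. This compares occupancy without requiring any particular state of the gate.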